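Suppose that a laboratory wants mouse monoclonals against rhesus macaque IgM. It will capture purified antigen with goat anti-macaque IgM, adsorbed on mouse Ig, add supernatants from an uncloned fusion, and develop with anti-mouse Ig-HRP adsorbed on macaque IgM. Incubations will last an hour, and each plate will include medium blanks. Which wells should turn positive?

Binding of the conjugate to the antigen is the obvious concern, but its adsorption on macaque IgM addresses that. Less obviously, the antigen has a homologue among the antibodies being screened. Conserved surfaces can let a homologue occupy the antigen's place, where it is detected without having recognised anything.

True binders should score, but so might every well containing mouse IgM. The blanks would stay clear, and the fusion would seem more productive than it was.

Anti-human IgM sera can behave this way after adsorption on mouse Ig, probably because the IgG-rich adsorbent spares anti-μ antibodies, so that strong colour may signify IgM secretion alone. For an anti-macaque serum this is a suspicion. Settle it by adding irrelevant mouse IgM to coated and uncoated wells without antigen, and looking for a signal that depends on the coat. If one appears, add a parallel screen with protein G-HRP, which passes over IgM. Use F(ab')2 capture antibody on those plates, as intact goat IgG would itself bind protein G.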